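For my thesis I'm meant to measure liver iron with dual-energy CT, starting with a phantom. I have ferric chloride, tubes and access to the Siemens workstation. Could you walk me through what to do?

Scan a dilution series to calibrate iron, then enter its slope into Liver VNC.

Assuming you have the hexahydrate, make 24.2 g up to 100 ml in 0.1 M hydrochloric acid, which prevents precipitation, for 50 mg Fe/ml. Wear gloves and goggles. Dilute with the same acid to 0, 2, 5, 10, 15 and 20 mg/ml.

Scan the tubes three times, centred in a torso-sized water phantom, using your patient protocol and a quantitative kernel. Plot low-kV against high-kV HU, substitute that slope for the iodine ratio, and turn off iodine beam hardening correction, since your slope already includes size. Calibrate the overlay HU against concentration, since the displayed mg/ml assumes iodine. Check that the subtracted tubes match the blank, then repeat at a second phantom size, as iron's slope could rise or fall.

Chloride also attenuates, so use ferric nitrate if the calibration must transfer to patients. Clinical thresholds usually refer to dry liver weight and need converting.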